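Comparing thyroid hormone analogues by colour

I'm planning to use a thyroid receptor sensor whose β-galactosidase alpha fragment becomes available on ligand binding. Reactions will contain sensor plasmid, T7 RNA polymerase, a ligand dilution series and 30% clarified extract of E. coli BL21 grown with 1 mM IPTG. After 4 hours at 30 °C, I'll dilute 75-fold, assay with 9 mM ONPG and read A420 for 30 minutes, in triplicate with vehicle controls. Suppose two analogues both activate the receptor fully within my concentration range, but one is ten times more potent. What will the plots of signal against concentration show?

An alpha fragment has no activity alone. It produces colour by complementing an inactive partner, such as the LacZΔM15 protein, so the extract must supply that partner while lacking active β-galactosidase. BL21 has an intact lacZ gene, and growth with 1 mM IPTG strongly induces it. The resulting enzyme is soluble and stable, so it will survive clarification and four hours at 30 °C. No complementing partner is supplied in the plan either.

The background would be tolerable if the 75-fold dilution made it small beside the sensor signal. As a rough estimate, an extract containing 30 mg/mL protein contributes 0.12 mg/mL to the final assay. If induced β-galactosidase makes up around 1% of that, there is about 1 μg/mL of enzyme. At a few hundred units per milligram, it would hydrolyse a few tenths of a millimole of ONPG per litre each minute, giving on the order of one absorbance unit per minute. Even a tenfold lower activity would use up most of the reader's range within 30 minutes. Subtracting vehicle controls cannot rescue saturated readings, and further dilution would reduce any sensor signal along with the background.

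The plots will therefore be high, flat and essentially identical for both analogues, or scattered around zero after vehicle subtraction. All wells, including vehicle controls, will turn yellow within minutes, and the tenfold potency difference will be invisible.

The remedy is to make extract from a lacZΔM15 strain, such as XL1-Blue or JM109, induced to express the acceptor, or to add acceptor to an extract from a lacZ deletion strain. Simply omitting IPTG would leave basal enzyme and still provide no partner. Once a no-plasmid reaction stays nearly colourless and an alpha-fragment control turns yellow, the analogues should give sigmoidal curves with similar plateaus, about one log unit apart provided the sensor does not deplete the ligands.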